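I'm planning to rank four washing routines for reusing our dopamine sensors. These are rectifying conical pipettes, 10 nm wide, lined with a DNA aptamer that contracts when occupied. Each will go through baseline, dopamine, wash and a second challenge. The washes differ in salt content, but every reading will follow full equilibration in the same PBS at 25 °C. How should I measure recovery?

Leftover wash salt would be most people's concern, but equilibrating in one buffer removes it.

The harder issue is that you'll take a return to baseline as evidence of a return to the original state. Two different states can give the same reading if their differences compensate for one another.

An occupied aptamer layer is more densely charged than an empty one, and probably less permeable to ions. On the high-current branch, the first difference increases conduction and the second decreases it. A pipette still loaded with dopamine could thus appear fully recovered, and your poorest wash could tie with your best.

Measure recovery on the low-current branch, where both differences reduce the current. Locate it with a full sweep; it is normally at positive bias, taking the inner electrode relative to the bath. At all four stages, extract the current near +0.5 V. Dopamine should depress it, perhaps by a tenth, and an effective wash should bring it back. Calculate recovery as (washed − bound)/(baseline − bound), and favour the routine that comes closest to one while preserving the drop at +0.5 V on the second challenge.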